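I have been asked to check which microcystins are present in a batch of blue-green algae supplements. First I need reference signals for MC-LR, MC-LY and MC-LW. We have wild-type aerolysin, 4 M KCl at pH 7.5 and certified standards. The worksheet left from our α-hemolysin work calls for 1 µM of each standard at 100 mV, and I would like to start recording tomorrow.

That worksheet would overload this pore. Aerolysin catches microcystins efficiently and can hold them for hundreds of milliseconds, and an excess produces two-level blockades that often stay stuck. My reference signals would themselves be distorted. I will run the standards separately in cis, with MC-LR at 50 nM and MC-LY and MC-LW at no more than 25 nM. All three get 160 mV, because the hydrophobic pair lingers at 100 mV. If counts disappoint me, I will read the raw trace first. Steps or sticking mean I dilute, while clean events mean I record longer.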